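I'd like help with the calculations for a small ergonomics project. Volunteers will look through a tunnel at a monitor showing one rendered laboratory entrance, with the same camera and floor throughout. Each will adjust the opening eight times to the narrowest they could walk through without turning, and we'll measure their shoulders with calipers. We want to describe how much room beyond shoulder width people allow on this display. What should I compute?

Compute judged width relative to shoulder width, person by person.

Tunnel-viewed screen scenes do cause trouble when judgments are divided by an eye height worked out from the camera and floor. Viewers may feel their eye level to be some way from the vanishing point, and it shifts upward when the floor is raised. Your divisor, however, is a body dimension taken with calipers, and you are describing one unchanging scene. Eye height never enters the calculation, so the ordinary analysis answers your question.

1. Measure each volunteer across the widest part of the shoulders, with arms relaxed. Use the same landmarks and the same rule about outer clothing for all.

2. Seat everyone at the same viewing position and give the same instruction about walking straight through. Start four adjustments from an obviously wide opening and four from an obviously narrow one, in mixed order, to balance any pull from the starting width.

3. Record the openings in centimeters of the simulated scene, and average the eight to obtain that volunteer's judged width, W.

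4. With shoulder width S also in centimeters, calculate the margin W − S and the ratio W/S. A ratio above 1 means that the chosen opening is wider than the shoulders. If you want the allowance on each side, halve the margin.

5. Summarize both quantities across volunteers with a mean, a standard deviation and a 95% confidence interval. The interval is the mean ± t × SD/√n, where n is the number of volunteers and t is the critical value for n − 1 degrees of freedom. Plot the individual values too, so that readers can see the spread.

6. Describe the scene, camera position, screen and viewing distance in your methods, and report the result as the safety margin people allow for this entrance on this display.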